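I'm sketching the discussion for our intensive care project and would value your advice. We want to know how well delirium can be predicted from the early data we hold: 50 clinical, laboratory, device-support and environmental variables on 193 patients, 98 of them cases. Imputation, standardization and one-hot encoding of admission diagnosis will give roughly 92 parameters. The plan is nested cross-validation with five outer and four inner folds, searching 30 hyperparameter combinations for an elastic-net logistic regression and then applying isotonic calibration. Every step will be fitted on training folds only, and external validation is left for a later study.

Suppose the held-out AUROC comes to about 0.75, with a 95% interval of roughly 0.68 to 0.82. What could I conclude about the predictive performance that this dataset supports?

Elastic net adds up weighted predictors while shrinking their coefficients, which suits 92 parameters and only 98 cases. Because tuning and preprocessing stay inside the training folds, the held-out score is a fair estimate for similar patients.

I do wonder whether an additive model leaves thresholds or interactions unused. To change your conclusion, though, those effects would have to be strong, poorly approximated by linear terms, and learnable from about 154 patients per training fold. That is unlikely. Flexible models tend to lose as much to variance as they gain at this size, and any improvement would probably be small beside your interval of ±0.07.

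So you can conclude that these early data support moderate discrimination: a randomly chosen patient with delirium is ranked above one without it about three times in four. That is clearly better than chance, with plausible performance ranging from modest to fairly good. I'd write, "Early variables predicted delirium with an internally validated AUROC of 0.75 (95% interval 0.68 to 0.82), pending external validation."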